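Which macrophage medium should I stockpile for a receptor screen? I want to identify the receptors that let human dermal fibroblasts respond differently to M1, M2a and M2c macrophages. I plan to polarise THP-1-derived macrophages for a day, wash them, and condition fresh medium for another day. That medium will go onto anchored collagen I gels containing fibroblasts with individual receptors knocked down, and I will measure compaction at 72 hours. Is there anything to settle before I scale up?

Best answer: Your gels respond to whatever accumulated in the medium since it was last changed, so the collection window decides which signals you screen. With at least one human monocytic line, in your type of gel at 10% serum, medium from the first 24 hours of polarisation separates the subsets. M1 gives the least compaction, M2a is intermediate and M2c gives the most. Medium from the day after washout still lowers compaction relative to plain medium, but shows no clear subset differences. You could be left with no contrast for a knockdown to remove.

Simply switching to early medium is not enough, because it contains the polarising agents, and LPS plus IFN-γ changes compaction directly.

1. Save both the 0–24 and 24–48 hour media. Equalise serum, which itself increases compaction.
2. Incubate each subset's agents in cell-free medium for 24 hours.
3. Compare early, late, agents-only and plain media at 72 hours. If late medium separates the subsets, use it.
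4. If only early medium does, and the agents alone cannot reproduce it, measure the factors in three early batches. Rebuild each subset's mixture at the mean concentrations, without agents. One M1 recipe, in ng/mL, is TNF-α 10.052, IL-1β 0.842, IL-12 0.006, IL-8 13.637, IL-18 0.339, MCP-1 89.730 and TGF-β 9.999. It gives less compaction than M2 cocktails in 2.5% serum, though it has not been shown to beat late medium at equal serum. These mixtures lack IL-6, vesicles, lipids and unmeasured proteins, and may not distinguish M2a from M2c.
5. Return the agents to a portion of each: 100 ng/mL LPS and 20 ng/mL IFN-γ for M1, 20 ng/mL each of IL-4 and IL-13 for M2a, and 50 ng/mL IL-10 for M2c. Matching early medium supports the cocktail only if agents alone match less well.

Run the four-way comparison on unmodified fibroblasts first, and stockpile whichever preparation it points to.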